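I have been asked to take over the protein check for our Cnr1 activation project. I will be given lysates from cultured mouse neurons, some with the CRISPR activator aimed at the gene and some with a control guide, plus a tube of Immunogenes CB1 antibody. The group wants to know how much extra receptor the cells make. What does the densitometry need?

My first instinct would be to box the big 33 kDa band and stop. That would miss the response, since activation raises the dim 45 kDa band some two- to fivefold without clearly shifting the big one. Other labs' results are mixed, so I need to see what our samples do. I will run twofold dilutions and read each band where its signal scales with load. Then I will normalize each to actin, divide by that band's control mean, and give the group both numbers, labeled by size.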